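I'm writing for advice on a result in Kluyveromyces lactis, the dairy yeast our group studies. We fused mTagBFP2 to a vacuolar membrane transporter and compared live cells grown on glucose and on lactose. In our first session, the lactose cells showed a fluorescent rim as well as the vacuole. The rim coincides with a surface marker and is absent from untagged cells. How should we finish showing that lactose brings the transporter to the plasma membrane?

Reporting this now could credit lactose with something the tag did. In Saccharomyces cerevisiae, many mTagBFP2 fusions produce false rims in some experiments and none in others, and such rims pass both your controls. Whether this extends to your species is untested, so check directly.

Substitute GFP, changing nothing else in the construct. Image both fusions together on both sugars on at least three days, scoring each day's fraction of rimmed cells. Claim movement only if lactose reliably gives GFP rims as well. Rims unique to mTagBFP2 indicate a probable artifact.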